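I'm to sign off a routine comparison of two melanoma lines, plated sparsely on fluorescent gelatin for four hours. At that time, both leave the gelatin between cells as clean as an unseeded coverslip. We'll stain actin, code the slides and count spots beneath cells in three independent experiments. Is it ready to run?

A single tally makes me pause, since a steady component can mask a changing one that is pooled with it or overlooked. With gelatin, that can be distant degradation, probably from protease on secreted vesicles, which may shift much more than the local kind. It would need its own count per cell-free area, plus tracking on the same gelatin to assess footprints.

However, there must be distant degradation to overlook, and at four hours neither line exceeds the blank. Under-cell measures therefore suffice. I'll approve the plan as written, and we'll report the percentage of degrading cells and spots per degrading cell for each experiment.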